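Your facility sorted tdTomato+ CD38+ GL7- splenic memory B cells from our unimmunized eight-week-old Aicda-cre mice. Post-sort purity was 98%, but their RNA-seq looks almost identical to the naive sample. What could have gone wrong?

Most likely the sort worked, but the gate held mainly naive cells. Constitutive Aicda-cre can permanently mark cells that express a little AID during development, and sensitive tdTomato reporters need very little Cre. These cells stay Tomato+ as mature naive cells, so excluding CD93+ transitional cells won't remove them. Naive cells are also CD38+ GL7-, and young unimmunized mice have few memory cells to outweigh them. The 98% only shows that the cells matched the gate.

There are three other possibilities, in descending order:

- The reporter recombined in the germline or early embryo. Look for widespread Tomato in T cells and myeloid cells, and change breeders if you find it.
- The gate admitted Tomato-dim cells, since some reporters leak slightly. Set it on the bright population, using a Cre-negative reporter littermate as the control.
- Samples were mixed or mislabeled. Reporter reads should be much higher in the memory libraries, so check those and trace the sample records if they aren't.

Developmental labeling isn't substantial in every line, so check yours. Stain one spleen for CD93, CD23, IgD, IgM, CD73, CD80 and PD-L2 alongside your sort panel, adding CD3 and CD11b. If T2 transitional cells (CD93+ IgM-high CD23+) are labeled nearly as often as mature non-germinal-center cells, development could account for most of the label. If the Tomato+ B cells are also mostly IgD-high and lack all three memory markers, while other lineages are largely unlabeled, naive-like cells are your explanation. Meanwhile, check Nt5e, Cd80, Pdcd1lg2, Zbtb32 and Ighg transcripts in your existing data. Resting memory and naive cells share most of their transcriptome, so a high overall correlation can hide real differences.

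For the repeat, I would immunize, for example with 50 to 100 µg NP-KLH in alum, and wait at least four weeks. Sort live CD19+ CD93- CD138- CD38+ GL7- Tomato-bright singlets that bind NP, collecting switched and IgM+ cells separately and requiring CD73, CD80 or PD-L2 on the IgM+ ones. Expect only hundreds to a few thousand per spleen, so use a low-input library kit and at least three biological replicates, with matched numbers of Tomato-negative follicular cells.

If the mice must stay unimmunized, pool spleens and sort the switched or CD80+ PD-L2+ Tomato+ cells. Either way, accept that you will miss the more naive-like memory subset.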